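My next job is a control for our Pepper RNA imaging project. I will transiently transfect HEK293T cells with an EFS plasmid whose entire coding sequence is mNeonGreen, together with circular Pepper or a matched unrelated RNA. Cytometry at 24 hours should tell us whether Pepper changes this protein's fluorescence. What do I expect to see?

Comparing two conditions at high expression gives me pause, since surplus protein can slip past its regulation and flatten a real difference. Our tDeg reporters suffer this way. They should be degraded unless Pepper binds, but EFS probably overloads their disposal, leaving bright controls and twofold activation instead of UbC's tenfold.

That failure requires a degradation switch to overwhelm. This plasmid encodes mNeonGreen alone, with no tDeg, so there is neither a dark state to lose nor a tag for Pepper to protect.

I expect bright cells in both samples and a ratio near one, and that similarity will not be a sign of overload. I will use the EFS plasmid as it is and compare the means directly.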